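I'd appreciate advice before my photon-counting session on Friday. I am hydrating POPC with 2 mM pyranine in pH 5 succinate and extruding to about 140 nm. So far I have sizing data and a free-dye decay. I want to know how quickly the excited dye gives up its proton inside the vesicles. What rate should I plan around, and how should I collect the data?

Plan around 5 ns⁻¹, roughly half the bulk rate, and gel-filter just before measuring. Although the lumen is wide, trapped pyranine appears to interact with the membrane, and external dye hides the slowdown. Excite near 400 nm, detect at 440–470 nm, and fit the initial decay with the instrument response, allowing 2–12 ns⁻¹. The starting value has limited support, so compare free dye, unfiltered vesicles and filtered vesicles in matched buffer. Only the last should be markedly slower. For transfer at the membrane surface itself, use a lipid-tethered probe.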